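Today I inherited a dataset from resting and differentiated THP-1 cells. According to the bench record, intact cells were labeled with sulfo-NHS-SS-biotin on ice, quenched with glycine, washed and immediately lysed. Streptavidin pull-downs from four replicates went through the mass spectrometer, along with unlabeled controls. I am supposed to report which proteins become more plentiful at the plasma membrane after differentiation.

Ordinarily I would compare the pull-downs directly, an approach whose weakness is that beads cannot tell inside biotin from outside biotin. That hurts in uptake experiments, where label surviving a MesNa strip passes for internalized protein, to an extent that differs between labs. But these cells went straight from cold labeling to lysis. Outside biotin is my signal, and masking it would erase the measurement. I'll check enrichment over the unlabeled controls, normalize the intensities, and test differentiated against resting replicates as usual, correcting for multiple comparisons.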